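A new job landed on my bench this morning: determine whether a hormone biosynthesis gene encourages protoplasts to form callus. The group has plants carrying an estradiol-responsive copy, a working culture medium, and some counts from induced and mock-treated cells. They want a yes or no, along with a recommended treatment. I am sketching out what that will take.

What does the mock well represent? It lacks inducer, but it may still contain transgene product. With a dose-sensitive enzyme, that could be the best dose on the plate, and induction would then look useless or harmful. The existing counts cannot tell me.

So my main test will be transgenic against wild type, treated alike, at each dose including zero. I'll prepare them side by side at one density in our standard medium. Besides untreated wells, I need vehicle and 0.1, 1 and 5 µM estradiol, holding DMSO at 0.1%.

Cells may also benefit more when they are about to divide. I'll find that day and run the series both then and at plating. Support for this timing is slim, so both stay in.

My readout will be day-14 calli over cells plated, with three preparations as blocks and multiplicity correction. I'll plot it against transcript level and verify any uninduced gain in a second line. Only if uninduced cells match wild type in expression and callus will I trust induced versus mock alone.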